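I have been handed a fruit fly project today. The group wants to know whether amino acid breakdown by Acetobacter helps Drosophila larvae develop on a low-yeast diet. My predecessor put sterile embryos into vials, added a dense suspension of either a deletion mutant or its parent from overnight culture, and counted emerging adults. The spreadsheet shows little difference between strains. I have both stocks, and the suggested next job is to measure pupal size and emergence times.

Before measuring anything more finely, I need to change the inoculum. That dense suspension may itself be food, supplying whatever the mutant cannot make from the diet. Better measurements would leave that compensation intact. Such masking occurs with E. coli fatty acid degradation in mosquito larvae, but its mechanism is inferred, and I must test whether it applies to flies.

I will wash both strains and run the existing dose beside one about 100,000-fold lower, mirroring the mosquito doses of 10⁸ and 10³ CFU/mL. I will verify doses by plating, keep food equal and include uninoculated vials. If the parent's benefit is unreliable at the low dose, I will titrate upwards.

I also need viable counts from food over time and from late larvae, because a mutant that barely grows could fail for that reason alone.

Starting with five independent replicates, I will fit adult ~ strain * dose + (1 | replicate) as a binomial model, adding a vial effect. A deficit confined to the low dose, with normal counts, would suggest a hidden metabolic contribution. Then I would complement the deletion.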